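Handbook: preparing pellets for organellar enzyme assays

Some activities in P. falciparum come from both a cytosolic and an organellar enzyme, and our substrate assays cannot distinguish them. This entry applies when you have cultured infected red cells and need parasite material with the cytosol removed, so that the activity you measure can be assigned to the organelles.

1. Start with synchronized 30–34 h trophozoites in normal-sodium medium, because rings and low-sodium-adapted parasites resist permeabilization.
2. Give aliquots vehicle, 100 nM or 1 µM KAE609 for 2 h. Rely on 1 µM, since lower doses can leave cytosolic enzymes even in aldolase-free pellets.
3. Add saponin to 0.05%, then wash twice in PBS. Lots vary, so choose one showing drug-dependent aldolase release.
4. Troubleshoot retained aldolase through stage and saponin first, as extra drug may not help.
5. Confirm that your cytosolic isoform leaves and luminal markers remain, because this dose has narrow support.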